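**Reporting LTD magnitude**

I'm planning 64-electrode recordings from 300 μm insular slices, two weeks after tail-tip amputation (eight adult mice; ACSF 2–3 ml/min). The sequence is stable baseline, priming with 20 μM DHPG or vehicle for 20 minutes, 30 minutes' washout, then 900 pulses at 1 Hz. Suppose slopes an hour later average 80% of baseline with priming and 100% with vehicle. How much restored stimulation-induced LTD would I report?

DHPG can depress transmission by itself, so could the 80% simply be a drug effect? Lasting chemical LTD is usually induced with roughly 50–100 μM. At 20 μM, a mostly transient depression is more likely, and 30 minutes' washout passes 60–90 ml through the chamber. To explain your result, slopes would have to remain depressed before the 1 Hz train, which your recording will show directly.

With the expected return to baseline during washout, report about 20% stimulation-induced LTD after priming, against none with vehicle. That is a restoration of 20 percentage points, with uncertainty calculated across mice after averaging channels and slices within each animal.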